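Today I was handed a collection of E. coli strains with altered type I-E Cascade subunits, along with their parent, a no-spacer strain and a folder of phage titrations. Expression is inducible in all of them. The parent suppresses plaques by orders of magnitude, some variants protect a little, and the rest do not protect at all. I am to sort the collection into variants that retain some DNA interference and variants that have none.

These titres come from plaques, and each plaque is the product of many rounds of infection. If a variant stops only some infections, the remaining ones can presumably still build a visible plaque. I could therefore get the same count from a weak variant and a dead one. The parent's huge effect tells me little about that end of the scale.

A transformant colony depends on one plasmid establishing in one cell, so partial defence has a better chance of changing the count. I will sort by transformation.

First, I need an empty vector compatible with the resident plasmids, a version with the protospacer and a functional PAM, and a matching version with a known seed escape mutation. The last will tell me whether any loss requires target recognition.

Next, I must induce before preparing competent cells, so that complexes are waiting for the DNA. I will start with 1 mM each of IPTG and arabinose for lac and ara promoters. Every variant, the parent and the no-spacer strain get at least three independent batches. I will electroporate aliquots with about 10 ng of each plasmid and select for it.

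From colonies per microgram, I will calculate I = log10(empty / target) within each batch, cancelling competence. Subtracting the no-spacer value corrects for DNA quality. I need the parent near 2, and escape equal to empty in every strain.

Anything with a reproducible, target-specific drop beyond baseline scatter goes on the active list. I will write "undetectable" only where the confidence interval includes zero and excludes about 0.5, remembering that this margin is provisional. Uncertain strains get repeated. Processing-nuclease mutants need guides supplied independently of processing before I judge them, and poor purification will not count as proof of inactivity.

The evidence for better sensitivity is slim, so I will also run a known weakened control.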